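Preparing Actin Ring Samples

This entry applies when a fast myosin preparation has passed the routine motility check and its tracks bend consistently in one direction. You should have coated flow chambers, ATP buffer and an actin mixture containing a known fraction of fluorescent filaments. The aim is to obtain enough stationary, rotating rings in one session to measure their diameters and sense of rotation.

Most people first try plenty of actin, which gives fewer, later rings, apparently because crowding stabilises flow-aligned streams long before saturation.

1. Bind about 15 filaments/µm² and wash before adding ATP. At this density, filaments begin moving collectively but can still curve out of streams.
2. Verify the loading, since concentration is only a guide. Divide fluorescent filaments per µm² by the fluorescent fraction.
3. Add ATP and allow ten minutes, because early rings can dissolve.
4. Reload with less if streams remain, since waiting helps only partly. The target derives mainly from one motor and may need adjusting.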